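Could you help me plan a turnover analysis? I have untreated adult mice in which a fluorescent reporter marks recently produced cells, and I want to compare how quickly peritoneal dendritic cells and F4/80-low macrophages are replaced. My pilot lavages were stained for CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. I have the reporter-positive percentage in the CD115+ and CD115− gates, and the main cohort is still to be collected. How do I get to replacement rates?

Each percentage arises as an average over whatever lineages share a gate. In resting peritoneum, F4/80-low MHCII+ cells carrying both CD115 and CD11c include monocyte-derived macrophages and apparent conventional dendritic cells (cDCs). Your CD115+ curve therefore blends their kinetics, and neither CD64 nor CD206 will cleanly separate them.

Add intracellular RELMα before collecting the cohort. Stain the surface cold, then fix, permeabilize and stain RELMα, setting its threshold with an identically processed fluorescence-minus-one control. Confirm that your reporter survives fixation.

Among live CD45+ lineage-negative singlets, exclude F4/80-high cells and Ly6C+ MHCII− monocytes, and keep F4/80-low MHCII+ cells. Define macrophages as all CD115+ CD11c− cells plus RELMα+ double positives. Define cDCs as CD115− CD11c+ cells plus RELMα− double positives. Calculate reporter frequencies within these gates for each mouse, and only then fit rates.

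Inspect Ly6C in the RELMα− double positives, since newly arrived monocytes could distort the cDC curve. The split rests on limited evidence, so test CCR2 or Flt3L dependence if your conclusion hinges on it.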